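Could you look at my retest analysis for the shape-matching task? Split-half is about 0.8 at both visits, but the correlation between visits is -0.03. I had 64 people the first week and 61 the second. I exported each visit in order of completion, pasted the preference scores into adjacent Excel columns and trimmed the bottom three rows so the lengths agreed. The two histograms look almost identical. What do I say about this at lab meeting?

Your rows almost certainly pair different people, so don't present the -0.03 as retest reliability. Completion order changes between visits, and the bottom three rows needn't be the three dropouts. Mismatching pushes the correlation towards zero while leaving the histograms and split-half values intact.

Redo the pairing before the meeting:

- Export both visits again with participant IDs, and check for duplicates, typos and stray spaces. If IDs are missing, recover them from recruitment or session logs.
- With IDs in column A and scores in B on each sheet, enter =XLOOKUP(A2,Visit2!A:A,Visit2!B:B) in C2 of the first visit's sheet and fill down.
- Remove unmatched rows from a copy, leaving at most 61 pairs, and verify a few against the raw files.
- Make a scatterplot, then calculate Pearson's r and an absolute-agreement intraclass correlation, with confidence intervals.

If the correlation is still near zero, look for outliers and check that response keys and scoring direction were handled consistently. Only then would I consider that the task measures a temporary preference or strategy.

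If you can't rerun it in time, say: "Split-half reliability is about 0.8 at both visits, and the distributions are similar. My first retest analysis paired rows by completion order, so I'm rematching by participant ID and will circulate the corrected estimate."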